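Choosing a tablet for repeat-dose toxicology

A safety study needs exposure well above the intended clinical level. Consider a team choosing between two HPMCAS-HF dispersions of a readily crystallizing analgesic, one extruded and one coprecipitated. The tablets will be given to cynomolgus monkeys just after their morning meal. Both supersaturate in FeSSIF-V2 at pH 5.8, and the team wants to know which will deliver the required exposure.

The customary choice is the tablet with the higher curve, but that ranking can conceal a failure common to both. Fed monkeys reportedly have an intestinal pH of about 5–6. At 5.0–5.5 this polymer scarcely dissolves, and drug can crystallize inside it before reaching less acidic regions.

Compare the tablets in FeSSIF-V2 adjusted to pH 5.0, 5.5, 5.8 and 6.0, in triplicate, for five hours at 75 rpm. Include FaSSIF, a crystalline control and a separate run with gastric pretreatment. Load at least twice each medium's crystalline solubility, and calculate S as dissolved concentration divided by that solubility. Inspect the residues by powder X-ray diffraction.

Prefer a tablet that supersaturates throughout. When S remains around 1 or less at pH 5.0–5.5 and the control is insensitive to pH, fed exposure may be lower and much later, especially if the residue contains crystals. If both tablets behave this way, reconsider the polymer or feeding schedule.

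Because supporting evidence is limited, confirm the choice in a fed/fasted crossover with the control, sampling through 48 hours.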